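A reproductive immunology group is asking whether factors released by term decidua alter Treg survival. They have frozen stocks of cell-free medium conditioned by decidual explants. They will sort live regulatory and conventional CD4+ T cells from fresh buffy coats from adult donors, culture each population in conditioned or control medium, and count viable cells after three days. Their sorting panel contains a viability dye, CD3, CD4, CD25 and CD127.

**1. Some Tregs isolated from decidua express CD127. What does that change?**

Such samples call for CD25-high CD26-low Treg gates and broad CD25-low/intermediate conventional gates, checked locally because findings vary between groups.

**2. Does that apply here?**

It does not. Buffy coat cells come from blood, and they meet the decidual medium only after sorting.

**3. What should the group collect?**

They should sort CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells as usual, confirm identity by staining a small portion for FOXP3 and Helios, and start their cultures.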